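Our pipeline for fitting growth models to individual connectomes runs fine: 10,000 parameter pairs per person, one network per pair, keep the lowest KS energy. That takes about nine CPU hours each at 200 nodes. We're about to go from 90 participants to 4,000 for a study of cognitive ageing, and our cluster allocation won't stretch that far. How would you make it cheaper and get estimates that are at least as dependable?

Simulate one shared library of networks and score everyone against it. Simulations depend only on the rule, parameters, distances, seed and edge count, so sharing those removes nearly all of your projected 36,000 CPU hours.

1. Use one template distance matrix, a common seed and a fixed density.
2. Generate 30 to 50 networks at each of your 10,000 pairs. At your current speed, that costs about 270 to 450 CPU hours in total.
3. Store each network's degree, clustering, betweenness and edge length distributions as cumulative distributions on fine common grids, so KS scoring becomes cheap array arithmetic.
4. For each person, choose the pair with the lowest mean energy across repeats. This is more dependable than your current minimum, which partly rewards lucky runs.
5. Validate by recovering known parameters from fresh simulations, and by fitting your existing 90 against independent halves of the library. Add repeats if the halves disagree.

For ageing, check that the shared inputs don't introduce bias. Refit about 30 people across the age range with their own distances, searching near their library estimate, and see whether the discrepancy tracks age. If so, use that local refinement for everyone. If you need individual densities, save the order in which edges were added, since one run to the highest edge count contains every sparser network.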